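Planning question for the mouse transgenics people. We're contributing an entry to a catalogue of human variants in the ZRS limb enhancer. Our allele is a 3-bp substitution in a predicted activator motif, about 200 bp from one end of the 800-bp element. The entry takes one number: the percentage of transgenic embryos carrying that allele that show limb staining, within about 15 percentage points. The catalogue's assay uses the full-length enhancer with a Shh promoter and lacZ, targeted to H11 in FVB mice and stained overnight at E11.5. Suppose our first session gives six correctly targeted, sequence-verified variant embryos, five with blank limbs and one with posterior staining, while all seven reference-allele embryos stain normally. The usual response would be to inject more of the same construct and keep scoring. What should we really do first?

One stained embryo in six is 17%, with a 95% Wilson interval of roughly 3% to 56%, which is far too wide for the entry. More embryos will narrow it, provided the blank limbs reflect the allele and not a fault that further injections would repeat.

A failed stain or an unsuitable reporter system is hard to sustain when all seven reference embryos stained normally. Missing transgenes, random insertion sites and unintended mutations are addressed by the correct targeting and sequence verification. Mosaicism or copy number can vary among targeted embryos and might explain why one stained, but both should affect the reference group too. If the alleles behaved identically, the chance of all five blanks falling among the six variant embryos would be about 0.5%. Such variation is also part of the assay whose outcome the catalogue records.

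It may seem surprising that three bases could largely silence an 800-bp enhancer, given the redundancy common in such elements. However, the change lies in a predicted activator motif, and loss of an important site is a plausible cause. The full-length element is being used, so the effect cannot be blamed on a shortened fragment lacking compensating sites. The single positive embryo stains posteriorly, where the ZRS normally acts, which fits a weakened enhancer that occasionally reaches the detection threshold. Another stage, a more sensitive readout or further motif mutations could explore that interpretation, but none would supply the requested percentage under the catalogue's conditions.

The sample size should not rest on the preliminary 17%, since that is the uncertain quantity. Assuming the tolerance refers to a 95% interval, the least favourable case of 50% staining requires about 40 to 45 embryos.

The usual response is, with high confidence, the right one. Inject more of the same construct, score it in the same way until there are about 43 correctly targeted variant embryos including the first six, and report the percentage with limb staining.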